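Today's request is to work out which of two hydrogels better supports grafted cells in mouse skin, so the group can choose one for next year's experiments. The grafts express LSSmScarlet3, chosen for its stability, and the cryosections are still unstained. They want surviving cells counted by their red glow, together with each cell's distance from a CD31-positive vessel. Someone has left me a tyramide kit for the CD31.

The hydrogel ranking depends on every surviving cell staying visible, so the kit's peroxidase block worries me. A quarter of an hour in just 0.3% H₂O₂ at room temperature can wipe out this reporter's fluorescence, and resistance to acid or denaturants is no protection. I would mistake quenched cells for lost grafts. Even partial quenching could favour whichever gel holds the brighter cells. I'll therefore label CD31 with a far-red dye-conjugated secondary and keep peroxide off these slides, checking on a spare that cell counts match before and after staining.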